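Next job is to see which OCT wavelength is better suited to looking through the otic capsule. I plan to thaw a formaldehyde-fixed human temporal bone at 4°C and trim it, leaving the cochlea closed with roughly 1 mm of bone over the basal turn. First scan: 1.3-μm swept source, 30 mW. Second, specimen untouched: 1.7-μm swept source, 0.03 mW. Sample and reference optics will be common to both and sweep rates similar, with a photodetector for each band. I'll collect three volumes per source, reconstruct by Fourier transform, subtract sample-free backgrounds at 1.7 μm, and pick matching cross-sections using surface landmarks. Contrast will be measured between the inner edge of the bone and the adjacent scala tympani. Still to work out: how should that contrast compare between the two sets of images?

Let's start with what makes a pixel bright. OCT responds to light returning from a given depth, so our bone-edge signal depends on incident power, backscatter and round-trip loss. The scala tympani, whether it holds fluid or air after thawing, returns almost nothing. We are therefore mostly comparing the bone edge with the noise floor, plus any multiply scattered haze.

Now we write up the powers: 30 mW against 0.03 mW. With similar sweep rates, that thousandfold difference costs the 1.7 μm scan roughly 30 dB of sensitivity. Can lower scattering repay it? If we take a rough attenuation of 2 to 3 per mm at 1.3 μm and cut it by a third, we recover about 6 to 9 dB over the round trip through 1 mm. Stronger water absorption takes a little back, leaving us some 20 dB or more behind. Background subtraction removes fixed patterns but leaves random noise, and averaging three volumes buys only a few decibels.

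Could haze at 1.3 μm reverse the ranking? It brightens the scala and grows with power, so the contrast gap may be much smaller than the sensitivity gap. But it would have to nearly erase the boundary to lose to an edge that is close to the noise, which is unlikely through 1 mm of bone.

What would we see if 1.7 μm had no penetration advantage at all? We would get a faint or missing inner edge, much as we would with a real advantage buried by low power.

We should therefore expect clearly higher contrast at 1.3 μm, and that will not tell us which wavelength suits the otic capsule better. To find out, we add a 1.3 μm scan attenuated to the same power at the specimen, measure each system's sensitivity with an attenuated mirror, and compare signal decay with depth wherever both remain above noise.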